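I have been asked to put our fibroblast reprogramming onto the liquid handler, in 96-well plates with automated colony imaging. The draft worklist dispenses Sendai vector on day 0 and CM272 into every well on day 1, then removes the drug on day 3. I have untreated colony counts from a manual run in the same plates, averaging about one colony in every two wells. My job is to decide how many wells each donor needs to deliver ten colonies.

Every colony in a Sendai plate depends on the vector continuing to replicate its RNA long enough to supply the factors. CM272 induces type I interferon response genes in fibroblasts, and adding it after transduction can wipe out colony formation. It roughly triples lentiviral yield, but it does so by helping factors bind chromatin, without increasing their expression. It cannot replace factors that are missing. The robot makes extra wells easy, yet they would all share the same problem.

My first step is therefore to take CM272 out of the production worklist. Moving it ahead of transduction is no safe fix, because washout is untested and antiviral genes are already up after 48 hours.

Next I will size the run from untreated counts. Ten colonies divided by 0.5 per well gives twenty wells on average, so I will allow thirty-two and confirm that baseline on the robot.

If the group wants the drug, I will propose episomal plasmids with treatment after transfection, or inducible lentivirus if integration is acceptable. I would start at 200 nM for 48 hours and check that H3K9me2 falls relative to total H3 while the cells keep dividing.

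The Sendai warning rests on little evidence, and interferon has not been proved responsible, so a side experiment is worthwhile. I will measure OAS1, MX1 and MX2 after treatment, taking a rise as reason to expect possibly no colonies. I will then transduce three drug wells and three vehicle wells from one donor, with matching wells for sampling vector RNA and viability during the first week. Falling RNA in healthy treated cells would point to antiviral restriction rather than toxicity. Around day 30, I will compare colonies per cell seeded. None of the treated wells will count toward the ten colonies I owe.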